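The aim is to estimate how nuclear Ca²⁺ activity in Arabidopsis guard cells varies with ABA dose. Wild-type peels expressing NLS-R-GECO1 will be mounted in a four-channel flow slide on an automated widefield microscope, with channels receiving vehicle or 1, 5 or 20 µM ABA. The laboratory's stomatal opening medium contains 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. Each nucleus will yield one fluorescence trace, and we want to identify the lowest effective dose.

The analysis requires a quiet baseline, so all dose recordings will use opening medium made without CaCl₂ and without a chelator. Although 20 µM calcium seems negligible, it can elicit repeated nuclear transients even in 50 mM KCl. These would give the vehicle channel an apparent response and could conceal the effect of low doses. They would also raise baseline fluorescence, compressing normalized amplitudes.

Because this effect has not been widely replicated, validation will come first. Channels with and without calcium will be followed for a complete run that includes a vehicle switch. Collection will begin only when those without calcium remain steady and separate peels respond to 20 µM ABA under the same conditions. Unsteady traces will prompt checks of focus and of calcium retained in the tubing.

Each slide will then follow this schedule.

1. Stomata will be opened under light for three hours in the complete medium.
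2. Flow without added calcium will start just before acquisition, since lengthy withdrawal might reduce responsiveness. Timing will be matched across channels.
3. Every position will be imaged at ten-second intervals, beginning with five minutes of baseline.
4. Doses will be applied for 45 minutes, with vehicle matched and calcium still omitted, so that its return cannot be mistaken for an ABA effect.
5. A final five-minute exposure to 100 mM CaCl₂ will verify the sensor. Silent nuclei that pass will be retained as nonresponders, and these frames will not be scored.

Traces will be normalized as y = (F − F₀)/F₀, where F₀ averages the 30 pretreatment frames. A peak will require a rise and fall of 0.5 or more, subject to a check against widefield noise. Because peaks are irregular, we will also total (y₁ + y₂)(t₂ − t₁)/2 over adjacent frames. Each dose will be compared with vehicle on both measures, with plants as the replicates.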